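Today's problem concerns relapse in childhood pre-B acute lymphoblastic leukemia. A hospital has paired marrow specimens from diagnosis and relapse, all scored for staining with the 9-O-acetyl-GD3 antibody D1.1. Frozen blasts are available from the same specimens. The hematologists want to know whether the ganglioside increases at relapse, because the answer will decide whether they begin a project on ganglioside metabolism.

The usual approach is to compare paired staining scores, but that assumes all the bound antibody sits on lipid. D1.1 binds a glycan, and a change in glycoproteins could move those scores while the ganglioside stays constant.

You can see the problem on a Western blot. With pre-B leukemia lysate, this antibody and its counterpart M-T6004 give a whole series of bands. Remember two of them: one near 100 kilodaltons, assigned to sialylated nucleolin, and one near 75. You might expect the procedure to destroy 9-O-acetyl sialic acid on proteins, but enough comes through electrophoresis and transfer to detect. We do not know what fraction of marrow staining proteins explain, or how consistent the bands are among patients.

So divide each sample of blasts. Extract lipids from one portion, keeping alkali away, and quantify 9-O-acetyl-GD3 per cell by mass spectrometry. Run your paired comparison on those values. Blot the other portion with D1.1, and check the nucleolin assignment by immunoprecipitation. If only the protein signal rises, the hematologists would be studying the wrong class of molecule.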